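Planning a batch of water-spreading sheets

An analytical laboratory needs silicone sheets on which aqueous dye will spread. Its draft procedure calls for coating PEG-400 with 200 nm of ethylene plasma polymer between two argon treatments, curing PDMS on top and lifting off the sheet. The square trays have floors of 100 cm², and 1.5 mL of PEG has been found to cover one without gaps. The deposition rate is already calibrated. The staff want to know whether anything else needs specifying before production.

The procedure must specify how little PEG remains in each tray, which here is 0.22–0.34 g, or about 20–30 μm. Complete coverage seems sufficient because plasma reaches only the surface. However, the resulting skin buckles, and its troughs extend only some 20–50 μm downward. Over the proposed 150 μm of liquid, it would probably lack support, break and sink. Expect ordinary hydrophobic silicone once the depth exceeds about 50 μm.

To obtain so thin a layer, add an excess and let it run off. Record the weight of a tray freshly activated with Ar/O2 plasma, and add about 10 g of PEG. Prop it face downward at about 35° under vacuum for an hour, then weigh the residue. Dividing its mass in milligrams by the area in cm² and multiplying by 8.9 gives the depth in micrometres, somewhat overstated if the walls are wet.

These limits rest on few depths and one dish size, so establish the draining time on a single tray. If its skin stays clear after coating, drain the next longer. Confirm wetting across a peeled, rinsed sheet before starting the batch.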